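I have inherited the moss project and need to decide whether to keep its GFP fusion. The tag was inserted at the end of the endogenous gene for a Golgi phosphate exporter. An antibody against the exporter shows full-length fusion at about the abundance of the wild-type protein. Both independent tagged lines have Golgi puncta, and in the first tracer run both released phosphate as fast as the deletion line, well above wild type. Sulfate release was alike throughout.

My first reading is that the tag damages the protein. Could an active exporter give the same result? It could if it were made in great excess, since some can then stray to the plasma membrane and probably release phosphate directly. But this fusion comes from the endogenous locus, and the blot shows an ordinary amount. There is no excess to blame, so my first reading stands.

I will confirm it with fresh cultures of wild type, the deletion and both tagged lines. I will label for about two hours, rinse cold and follow release into medium with unlabeled phosphate. For each culture, I will express medium counts as a fraction of medium plus tissue counts.

The sulfate data already argue against leaky cells, and agreement between two lines makes a chance defect unlikely. The puncta tell me only where the protein sits. If the repeat again matches the deletion, I will record the fusion as nonfunctional and try another tag position or a longer linker.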